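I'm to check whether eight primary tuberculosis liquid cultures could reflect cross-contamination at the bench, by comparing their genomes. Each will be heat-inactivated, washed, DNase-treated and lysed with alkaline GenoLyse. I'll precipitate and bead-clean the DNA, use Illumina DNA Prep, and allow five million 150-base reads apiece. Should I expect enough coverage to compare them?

Human DNA swamping the reads would be the usual fear, but the wash and DNase should limit that.

What gives me pause is a treatment that seems to remove what the next step requires. Still, a readout may need only a remnant, so such losses are easily overestimated. Abundant fluorescent proteins can still glow after formalin and paraffin embedding, probably because a surviving fraction suffices.

My harsh step is alkali, and my requirement is double-stranded DNA for tagmentation. If I predicted failure, I'd spend over eight hours on CTAB for nothing. Purified GenoLyse extracts can perform comparably, though nobody knows why. I'll expect roughly 80% mapping and 110× median depth, on slender evidence.

I'll heat for ten minutes at 95°C, precipitate the cleared lysate, and use an equal volume of AMPure XP beads. I won't trust yield, since Xpert buffer gives plenty of measured DNA and still fails. I'll screen with a 600 bp mycobacterial PCR, which exposes that failure, and confirm depth on two cultures before doing the rest.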